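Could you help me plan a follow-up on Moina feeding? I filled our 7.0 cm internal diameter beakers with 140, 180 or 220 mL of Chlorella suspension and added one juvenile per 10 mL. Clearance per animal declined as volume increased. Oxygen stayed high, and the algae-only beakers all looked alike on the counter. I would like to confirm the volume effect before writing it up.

Your beakers all have one diameter, so each addition of water raised the depth-to-diameter ratio, from about 0.52 to 0.67 to 0.82. That alone can depress clearance. Moina in relatively deep, narrow water rest more and move more slowly, probably meeting less food, while oxygen and control counts stay normal.

Repeat the series with the ratio r fixed at 0.52. For V in millilitres, the diameter in centimetres is (4V/(πr))^(1/3), giving 7.0, 7.6 and 8.1 cm. Add a series at 0.82, using 6.0, 6.5 and 7.0 cm. This second series matters because proportional scaling is still an inference, and absolute depth continues to vary. Simply equalising depths would not help, since widening tends to increase clearance.

Allow six grazed and six algae-only beakers per combination, keeping juvenile size, stocking, starting food and intermittent mixing alike. Multiply ln(final control density/final grazed density) by volume, then divide by animal number and duration.

Test volume, ratio and their interaction. If clearance differs between the series but stays level within each, your original decline points to shape.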